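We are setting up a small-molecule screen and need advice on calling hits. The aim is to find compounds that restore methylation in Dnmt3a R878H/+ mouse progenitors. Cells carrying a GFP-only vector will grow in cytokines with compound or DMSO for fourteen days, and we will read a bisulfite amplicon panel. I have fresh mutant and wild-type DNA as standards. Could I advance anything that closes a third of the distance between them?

Measure the day-fourteen DMSO baseline before choosing any threshold. R878H/+ cells keep some DNMT3A activity despite the dominant-negative allele, and they regain methylation during expansion, probably because the enzyme stays highly expressed. An inert compound could pass your cutoff on that recovery alone.

Run vehicle wells for the full period in the screening medium. With fresh standards M for mutant and W for wild type, the vehicle mean C gives the culture's share, f = (C − M)/(W − M). Until you have it, budget for f = 0.5. This is a cautious guess from thin evidence, and your medium may behave differently. It would halve the assay window and require about four times as many replicates at the same noise.

Put vehicle wells on every plate and score each compound as (compound − C)/(W − C), using that plate's C. Advance compounds that reproducibly exceed the scatter among vehicle wells. Retest them in Dnmt3a-null cells, whose baseline should barely shift and where anything acting through DNMT3A should lose its effect.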